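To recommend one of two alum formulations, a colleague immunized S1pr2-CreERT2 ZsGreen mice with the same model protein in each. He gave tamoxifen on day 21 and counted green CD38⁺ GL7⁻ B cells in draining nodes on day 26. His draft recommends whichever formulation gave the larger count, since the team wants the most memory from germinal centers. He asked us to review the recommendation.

The counts cannot yet support a choice. Even three weeks in, the driver tags activated B cells that form memory without entering a germinal center. They can make up about half the labeled pool, so a formulation could win by making more of them. Regating will not settle it: an IgM⁻ IgD⁻ gate omits half or more of the desired cells, and antigen probes can preferentially capture the others.

He should repeat both arms with Vav-tTA and Col1a1-tetO-H2B-mCherry bred in, so that mCherry dilution records divisions. On day 18, he should inject 2 mg doxycycline intraperitoneally and begin six days of drinking water containing 1 g/L doxycycline and 5% sucrose. Tamoxifen and harvest dates can stay. With each animal's follicular cells defining high and its germinal center cells defining low, he should rank formulations by the number of green, mCherry-low memory cells.

This separation has a mixed record across labs, and strong extrafollicular proliferation could blur it. He should confirm in both arms that low cells have more somatic mutations than high cells.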